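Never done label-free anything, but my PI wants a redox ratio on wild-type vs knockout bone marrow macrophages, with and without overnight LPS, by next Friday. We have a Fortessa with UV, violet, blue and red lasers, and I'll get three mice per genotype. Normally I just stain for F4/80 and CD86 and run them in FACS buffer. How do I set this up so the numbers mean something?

Run live cells with nothing fluorescent in the two redox channels, and put your usual F4/80 and CD86 stain in a separate aliquot to confirm identity and activation. Check your timing today, since differentiation takes six or seven days before LPS, and pilot on any spare macrophages.

- Read NAD(P)H with the UV laser and a 450/50 filter, and flavins with the blue laser and 530/30. Ask the core whether that UV filter is fitted.
- Plate about a million cells per well on non-treated six-well plates, with or without 100 ng/mL LPS for 16 to 18 hours. Keep each mouse separate, giving 12 samples, plus spare wells for controls.
- Lift with cold PBS containing 2 to 5 mM EDTA. Resuspend in phenol red-free HBSS with glucose, 10 mM HEPES and 0.5% BSA, since ordinary FACS buffer has no fuel. Give each tube 20 minutes at 37°C, staggering them and alternating genotypes.
- Exclude dead cells with a far-red dye such as TO-PRO-3. Avoid DAPI and fixation, which both ruin the measurement.
- Treat one control tube with 1 µM each of rotenone and antimycin A, and another with 1 to 2 µM FCCP, for 10 minutes. NAD(P)H should rise and fall respectively. Use unstimulated cells, since LPS suppresses respiration, and omit BSA, which binds FCCP.
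- Set voltages with both LPS and rotenone samples on scale, then leave them fixed. Collect 20,000 live singlets per sample, all in one session.

Calculate FAD/(NAD(P)H + FAD) per cell from linear, uncompensated values and take each sample's median. Your n is three mice per genotype, so plot the pairs and test the genotype by LPS interaction with a repeated-measures two-way ANOVA. Show both channels and scatter too, because LPS changes size and granularity.

If the drugs don't shift the signal in your pilot, check the UV setup and titrate FCCP. If only NAD(P)H responds, report that relative to its drug-defined range.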